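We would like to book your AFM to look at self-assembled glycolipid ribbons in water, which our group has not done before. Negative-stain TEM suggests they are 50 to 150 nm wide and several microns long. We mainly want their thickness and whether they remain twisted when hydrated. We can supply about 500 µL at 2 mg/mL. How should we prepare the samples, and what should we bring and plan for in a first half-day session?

Your 500 µL is plenty, and I'd plan to adsorb the ribbons onto mica and image them in water without letting them dry. Thickness is a realistic first-session goal. Twist is less certain, because sticking to a surface can flatten or unwind ribbons.

Bring the stock, about 10 mL of the filtered water or buffer it was made in, your TEM images, and any information on headgroup charge, transition temperature and critical aggregation concentration. Keep the ribbons at their usual temperature and avoid sonicating, vortexing, filtering or freezing them. Ask us beforehand to confirm the liquid cell, substrates and soft probes of around 0.1 N/m.

On the day, make 0.2 and 0.05 mg/mL dilutions just before use, with cut pipette tips. Stay above the aggregation concentration, or dilute and rinse with supernatant from the stock, so the ribbons don't dissolve. Leave 50 µL on freshly cleaved mica for 15 to 30 minutes under a humid cover, then rinse gently. In parallel, prepare mica treated with 0.01% poly-L-lysine and rinsed, which often holds neutral or anionic ribbons better. Include a ribbon-free blank of that surface.

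Allow an hour for preparation and setup, an hour to compare surfaces and coverage, and two hours for imaging the best sample. Start with 10 µm scans at 0.5 to 1 Hz, using gentle tapping or a force-curve mode near 100 pN, then zoom to 1 to 2 µm. Measure thickness on flat stretches against bare substrate, checking that it holds at lower force. Twist should appear as regular height peaks where the ribbon narrows, and these should persist when you rotate the scan direction.

If nothing stays down, we can dry and rehydrate a sample for a provisional thickness. If the ribbons all lie flat, use cryo-TEM before concluding that they are untwisted in solution.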